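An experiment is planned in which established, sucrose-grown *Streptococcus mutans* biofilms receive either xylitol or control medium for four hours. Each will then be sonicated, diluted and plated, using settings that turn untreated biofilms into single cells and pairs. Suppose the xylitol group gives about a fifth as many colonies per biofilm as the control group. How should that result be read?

**1. Would this show that xylitol killed four fifths of the cells?**

It would not. A colony can come from one cell or from a clump holding many, and cells left on the growth surface give no colonies at all. Four hours of xylitol can toughen sucrose-grown biofilms so that settings adequate for the controls leave large aggregates. This is established in one engineered *S. mutans* strain and is a risk to check in others. The lower count could reflect fewer living cells, poorer dispersal or both, and the plates alone cannot tell you which.

**2. What check would help you tell them apart?**

Put about three treated and three untreated biofilms through the existing routine. Under a microscope, search each suspension for clumps and each growth surface for residue. The treated samples matter most, because well-dispersed controls do not prove that anything else dispersed. If clumps and residue are similarly scarce in both groups, keep the routine and read the difference as a reduction in culturable cells.

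**3. What should you do if the treated suspensions contain large clumps?**

First try lengthening sonication in steps. Image and plate both groups at every step, since the extra energy can damage cells. Counts that rise as clumps disappear indicate that cells are being released, while falling counts warn of damage.

One starting point, taken from single-cell imaging, is 12 cycles of 10 seconds on and 10 seconds off at 100% amplitude in an ice-cold cup horn, with a 5 mm hydroxyapatite disk in 750 µl of phosphate-buffered saline. Its effects on recovery and viability are not established, so test it on your instrument.

Repeat the comparison with every group receiving the shortest routine that disperses the most resistant one without lowering viability. If no such routine exists, use a readout that does not need single cells, and make no claim of killing from these counts.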